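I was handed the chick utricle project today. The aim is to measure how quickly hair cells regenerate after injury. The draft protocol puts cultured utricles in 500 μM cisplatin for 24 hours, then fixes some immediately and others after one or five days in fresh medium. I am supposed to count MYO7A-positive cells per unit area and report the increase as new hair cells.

My first concern is whether the original cells will actually be gone. In newborn mouse cochlear cultures, this treatment can strip intact hair cells of nearly all MYO7A signal, probably by stalling translation, and a drug-free day brings most of it back. If chick cells behave likewise, I would be calling old cells new. I cannot assume that they do, so I will test it.

At every time point, I will add phalloidin, a nuclear dye and cleaved caspase-3 staining, with untreated utricles alongside. I will count bundles or cuticular plates over intact nuclei in matched areas, whatever the MYO7A level. Cells with broken nuclei or caspase signal go in a dying column, and side views will separate out supporting cells. Then I will count MYO7A-positive cells in those same fields.

If structures persist while MYO7A counts fall and rebound, I am seeing staining recover. If structures vanish and later reappear, regeneration becomes plausible. Either way, my baseline for calculating new cells will be the structural count.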